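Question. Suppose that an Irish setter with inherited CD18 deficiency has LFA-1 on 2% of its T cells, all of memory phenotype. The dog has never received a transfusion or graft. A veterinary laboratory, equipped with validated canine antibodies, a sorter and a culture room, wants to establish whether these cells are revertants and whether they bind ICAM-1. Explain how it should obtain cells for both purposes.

Model answer. Donor cells are a natural explanation for a positive minority, but this dog has had no transfusion or graft to supply them.

The important feature is that the wanted cells are both scarce and confined to one state of differentiation. Scarcity invites expansion, yet expansion preserves proportions only if all cells multiply equally. Neither carrying a repaired gene nor surviving in blood shows that a cell can still divide.

In the few human patients described with LFA-1 reversion, the revertant memory cells can fail to respond to PHA or CD3/CD28, possibly through terminal differentiation, and virtually disappear as deficient cells expand. For dogs this is only a suspicion. If it holds, 20-fold growth of the deficient cells would reduce 2% to about 0.1%, and the line would wrongly suggest that there was neither genetic repair nor restored binding.

The laboratory should therefore answer both questions with uncultured cells. It should sort positive and negative T cells from fresh blood, sequence a portion of each directly, and use the remainder in a small adhesion assay read by microscopy.

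Before attempting any line, it should stimulate a dye-labelled aliquot and follow division and cell counts separately in the positive and negative gates, comparing matched memory subsets and a healthy dog. Undiluted dye in the positives alone would confirm the suspicion. Purifying them first would then be no solution, since removing competitors cannot be expected to restore division.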